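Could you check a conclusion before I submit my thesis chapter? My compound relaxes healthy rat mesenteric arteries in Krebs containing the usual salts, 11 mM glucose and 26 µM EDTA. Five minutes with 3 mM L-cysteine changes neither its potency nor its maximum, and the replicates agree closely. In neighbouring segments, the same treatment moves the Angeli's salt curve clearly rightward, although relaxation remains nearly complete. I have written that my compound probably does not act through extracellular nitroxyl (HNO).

A hasty review might dismiss your overlapping curves as a failed assay and cost you a needless repeat. That concern belongs to chelator-free Krebs, where cysteine can fail to inhibit even a known HNO donor in healthy mesenteric arteries, possibly because of trace copper. Your buffer contains EDTA, and Angeli's salt was inhibited in matched segments. The ordinary reading holds, and you can finish with the data you have.

1. Fit a full concentration-response curve for each segment, extracting pEC50 and maximal relaxation. Keep control and cysteine segments paired by animal.

2. For each agent, calculate ΔpEC50 as the control value minus the value with cysteine. Raise ten to that power to obtain the fold shift, so that a difference of 0.3 corresponds to about twofold.

3. Calculate the change in maximum as well, and put confidence intervals on both measures. A lower maximum would count as inhibition even without a shift. For your compound, use the intervals to state how large an effect you can exclude.

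4. Show Angeli's salt in the same figure. Its nearly complete relaxation is no weakness, because high donor concentrations can overcome scavenging. The rightward shift is sufficient to show that cysteine worked.

5. Give the complete buffer recipe, the cysteine concentration and the incubation time in your methods, so that an examiner can see why the negative result is informative.

6. Confine the claim to the healthy arteries you tested. If you later move to a disease model, run Angeli's salt in those animals too.

Your sentence can stay, including the word "extracellular", since a scavenger in the bath may not reach HNO formed inside cells. These curves do not identify what does mediate the response. Should you want to examine nitric oxide next, use 100 µM hydroxocobalamin for 15 minutes with DEA/NO as its control, but your present conclusion does not depend on that experiment.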